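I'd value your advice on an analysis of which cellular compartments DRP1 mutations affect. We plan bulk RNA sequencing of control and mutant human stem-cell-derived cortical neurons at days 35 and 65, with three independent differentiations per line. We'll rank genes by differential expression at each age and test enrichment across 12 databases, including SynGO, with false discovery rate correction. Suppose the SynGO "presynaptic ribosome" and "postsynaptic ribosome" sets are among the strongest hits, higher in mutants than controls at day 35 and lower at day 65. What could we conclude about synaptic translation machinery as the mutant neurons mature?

Those two SynGO sets consist largely of the same ordinary RPL and RPS genes, annotated there because their proteins occur at synapses. They also build ribosomes throughout the cell, and bulk RNA cannot reveal where the proteins end up. A cell-wide shift would therefore make both sets top hits, and they would hardly be independent findings. Check whether the same genes drive cytosolic ribosome hits in your other databases, as I would expect.

You could conclude that ribosomal protein transcripts are higher than in controls at day 35 and lower at day 65. A specifically synaptic claim needs localized measurements, such as imaging ribosomes or nascent protein at synapses versus somata.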